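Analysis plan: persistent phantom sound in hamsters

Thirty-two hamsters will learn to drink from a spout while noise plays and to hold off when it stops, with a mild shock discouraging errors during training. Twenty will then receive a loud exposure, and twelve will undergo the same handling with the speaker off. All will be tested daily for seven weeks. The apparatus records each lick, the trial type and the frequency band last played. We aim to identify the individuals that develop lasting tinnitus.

Licks in silence arise for two reasons: the animal hears something, or it has stopped expecting a penalty. Ending shocks at exposure would encourage the second and carry even controls past their baseline limits. We will therefore keep each hamster's mild, intermittent, capped shock schedule unchanged through week seven, in both groups. Tinnitus-like licking can persist under such limited punishment.

1. Sessions will randomly mix about 200 sound trials, drawn from five bands, with 50 silent trials, each lasting eight seconds. Every third lick in sound earns a reward. Silence earns none.
2. Each animal will receive the weakest one-second shock that breaks spout contact, never in the first two seconds of silence.
3. From final training onward, at most half of silent licks will be shocked, with limits of two shocks per preceding band and ten per session.
4. For each preceding band, the score will be silent licks divided by silent trials. Lick-free runs beginning with a sound trial will be excluded as inactivity.
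5. The cutoff will be the upper limit of four stable baseline sessions.
6. A lasting case must consistently exceed that cutoff in at least one band through weeks five to seven. Earlier positives may be transient.
7. Before reporting incidence, we will verify that shams remain within the cutoff, sound licking is unchanged, and hearing thresholds are similar in positive and negative animals.
8. Negative animals will be tested three hours after salicylate, with a saline control. We will look for a rise in silent licking that resolves within five days.

These settings come from male rats exposed bilaterally while awake. A pilot must establish sham stability and suitable hamster equivalents of the rat current (typically 0.25–0.75 mA) and salicylate dose (350 mg/kg intraperitoneally). We will describe outcomes as tinnitus-like, since the percept is unverified and apparent recovery could be relearning.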